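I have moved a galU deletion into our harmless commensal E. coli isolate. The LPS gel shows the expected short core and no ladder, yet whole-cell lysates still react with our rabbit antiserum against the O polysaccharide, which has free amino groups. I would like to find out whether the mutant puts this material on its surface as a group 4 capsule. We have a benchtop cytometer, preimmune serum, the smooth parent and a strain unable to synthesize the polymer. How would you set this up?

Fix the mutant in dilute formalin before it meets any wash or antibody. You might prefer live staining because aldehydes attack amines, but that can make a capsulated deep-rough strain look nearly bare on one day and positive on another. Loose polymer probably escapes during handling. Formaldehyde appears to hold it through those same amines, and polyclonal binding can withstand the treatment.

1. Start each strain at OD600 0.05 from an overnight culture, and harvest at 0.5, around 2.5 × 10^8 cells/mL.
2. Centrifuge gently, just once, and do not rinse the pellet.
3. Bring the cells to 2 × 10^7 per mL in PBS with 0.5% formalin, or about 0.2% formaldehyde. Leave out Tris, glycine and BSA, which would use it up.
4. Keep the tubes moving overnight at room temperature.
5. Wash away the fixative and add antiserum for an hour at 4°C. Try dilutions from 1:500 to 1:10,000 for the clearest separation from your nonproducer.
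6. Wash with PBS containing 1% BSA, and add fluorescent secondary for an hour on ice.
7. Wash again, post-fix for 20 minutes on ice in 4% formalin in PBS, and acquire. This cannot substitute for the first fixation.
8. Subtract the secondary-only mean from each stained mean.

This advice rests on one polymer, so begin by dividing several independent cultures between live and fixed staining, with the nonproducer and preimmune serum in both arms. Continue fixing if the specific signal rises and varies less while controls remain negative. If it drops, fix for less time.

Your smooth parent may stain well alive because its O antigen is anchored to LPS, so it cannot validate capsule retention. Finally, polymer also occurs in the periplasm. Before claiming surface display, confirm that fixed cells exclude an antibody to a periplasmic protein.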